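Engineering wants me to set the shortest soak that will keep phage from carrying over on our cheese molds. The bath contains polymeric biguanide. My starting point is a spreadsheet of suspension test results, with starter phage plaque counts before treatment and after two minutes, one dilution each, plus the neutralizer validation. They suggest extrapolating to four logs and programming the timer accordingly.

That timer would inherit any error in the two-minute drop. This biguanide can clump viable phages into single plaque-forming units, and neutralizer validation cannot exclude that, so I might be extrapolating clumping.

I will first request 2, 10, 20 and 30 minute samples with full tenfold dilution series and water controls. If counts repeatedly miss tenfold steps, or titers rebound beyond control scatter, I cannot quantify kill or derive a soak time. If everything is smooth, stable clumps remain possible, so I want electron microscopy showing destruction before we rely on the bath.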